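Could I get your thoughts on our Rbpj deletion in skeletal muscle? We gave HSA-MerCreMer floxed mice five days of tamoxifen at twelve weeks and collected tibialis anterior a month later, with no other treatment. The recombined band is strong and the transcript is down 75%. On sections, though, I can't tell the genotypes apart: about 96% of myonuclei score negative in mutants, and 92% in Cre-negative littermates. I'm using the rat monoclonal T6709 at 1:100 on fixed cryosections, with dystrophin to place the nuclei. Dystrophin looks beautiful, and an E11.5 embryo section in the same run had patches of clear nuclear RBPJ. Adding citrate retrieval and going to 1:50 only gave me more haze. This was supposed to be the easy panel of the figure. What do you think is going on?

I suspect your deletion worked and the antibody is missing baseline RBPJ. On sections, T6709 tends to track Notch activation rather than total RBPJ, and resting adult myofibers have little Notch activity. With 92% of control myonuclei already negative, the stain has almost no room to show a loss. A 75% transcript drop is convincing, since nonmuscle cells and satellite cells keep the gene.

The embryo is less reassuring than it looks. RBPJ is expressed almost everywhere at E11.5, so the patches probably mark where Notch is active. The clone may not behave this way in every tissue or lab, so check it in your muscle. Fixation masking a weak signal is the other candidate, though the failed retrieval makes that less likely.

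I'd stop titrating T6709 and run one pilot with an antibody for total RBPJ, such as Cell Signaling's rabbit monoclonal D10A4. Put control, mutant and embryo sections on the same slide and try 1:100 and 1:500 overnight at 4°C, with and without retrieval. If you have unfixed frozen muscle, fix sections for just 10 minutes in 4% PFA, then permeabilize with 0.3% Triton. Add tyramide amplification if D10A4 is faint, but don't count on it to rescue T6709. If your dystrophin antibody is also rabbit, change its host, since laminin would include satellite cells within the fiber outline.

Broad embryo staining and positive control myonuclei would point to T6709 as the problem. Only score genotypes once most control myonuclei stain, with interstitial nuclei remaining positive in mutants. Then estimate protein loss as 1 − (positive fraction in mutants ÷ positive fraction in controls). To test the Notch explanation, compare the embryo patches with cleaved Notch1 on an adjacent section.

If controls stay blank, drop the image. The recombination PCR and transcript data already support deletion, and qPCR for the floxed exons in sorted PCM1-positive myonuclei would give you its efficiency in the right cells. If you need protein evidence, blot nuclear extracts and expect a residual band from other cell types. I wouldn't report the 96% as knockout efficiency.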